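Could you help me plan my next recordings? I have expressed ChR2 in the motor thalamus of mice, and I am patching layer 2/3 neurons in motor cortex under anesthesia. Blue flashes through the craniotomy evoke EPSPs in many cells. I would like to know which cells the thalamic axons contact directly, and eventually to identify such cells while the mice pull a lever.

Use topical TTX alone. Slice protocols add 4-AP to restore release, but in vivo, strong light drives direct EPSPs despite TTX, so that convulsant is unnecessary.

Record responses to 2 ms pulses at about 20 mW. Apply 1 mM TTX, since micromolar slice doses might leave deep relay neurons firing. Once current injection evokes no spikes, repeat the flashes. Direct EPSPs persist and indirect ones vanish.

From roughly 15 cells, choose the pre-drug latency that separates these groups, probably near 5 ms. If separation is clean, use that cutoff without drugs during lever pulling, keeping illumination identical.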